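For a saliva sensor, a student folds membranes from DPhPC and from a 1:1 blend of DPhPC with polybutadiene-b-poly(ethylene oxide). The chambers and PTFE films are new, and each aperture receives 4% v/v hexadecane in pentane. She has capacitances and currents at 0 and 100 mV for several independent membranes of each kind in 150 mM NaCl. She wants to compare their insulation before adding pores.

The recorded current contains an offset, a charging term and conduction:

I = I(0) + C(dV/dt) + GV.

Once the voltage is constant and the transient has decayed, the charging term vanishes. Subtracting the zero-voltage reading removes the offset, leaving

G = [I(V) − I(0)]/V.

Comparing G between compositions can mislead when the aperture oil suits only one of them. That is reported for hexadecane/silicone oil, on which this blend leaks while DPhPC seals. Here the apertures received hexadecane alone, which suits both, and the new equipment carries no oil from earlier work. The ordinary comparison is therefore appropriate.

She should first exclude any preparation whose low capacitance indicates an oil plug. For each remaining membrane, dividing the current difference in picoamperes by 100 mV gives G in nanosiemens. She can then compare the mean and spread for the two compositions, counting each membrane once. Those below roughly 0.1 nS are ready for pores, and no additional oil controls are needed.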